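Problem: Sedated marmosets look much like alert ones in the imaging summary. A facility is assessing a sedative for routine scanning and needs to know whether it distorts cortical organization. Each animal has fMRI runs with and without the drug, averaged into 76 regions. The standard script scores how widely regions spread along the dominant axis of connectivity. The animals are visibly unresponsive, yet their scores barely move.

Possible cause: The script may compute gradient range using 10% row density and a normalized angle kernel. On a coarse atlas, that combination can hide state differences, perhaps because it drops weak connections and flattens the affinity matrix. Do not clear the sedative on this result.

Remedy:

1. Write down the reanalysis before running it, and disclose that it followed a null result.
2. Recompute the diffusion embedding with a cosine kernel at 10% density. Also run normalized angle at 50% and 90%, keeping the original for comparison. Tuning alpha is unlikely to help, so hold it at 0.5.
3. Look for disconnected affinity graphs, which can inflate range. If you find any, increase density for every run.
4. Take maximum minus minimum on the first gradient, and calculate sedated minus alert within each setting.
5. Tabulate all standardized effects without choosing by p-value.

Interpretation: Shrinkage across settings supports a drug effect, while changing signs leave the question open. Support for these choices is limited and comes from macaques, so this agreement check matters in marmosets.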